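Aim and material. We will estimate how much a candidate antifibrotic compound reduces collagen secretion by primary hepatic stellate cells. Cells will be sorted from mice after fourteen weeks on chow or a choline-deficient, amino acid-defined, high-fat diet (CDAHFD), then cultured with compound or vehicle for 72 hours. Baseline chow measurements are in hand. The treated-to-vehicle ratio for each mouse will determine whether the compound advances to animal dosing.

CDAHFD livers can carry bacteria, probably gut-derived, so aseptic handling alone may leave no interpretable ratios. For both diets, all buffers from digestion through sorting will contain 200 U/mL penicillin, 200 µg/mL streptomycin and 70 µg/mL gentamicin, with antibiotics continued in culture. Because sterility is unproven, we will examine cultures and buffer-only wells daily, reporting contamination exclusions by diet.

Fibrotic livers also yield delicate, green-autofluorescent cells full of droplets. We will gate these against chow and analyze their response separately, labeling them presumptive stellate cells pending desmin, CD45 and F4/80 staining.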